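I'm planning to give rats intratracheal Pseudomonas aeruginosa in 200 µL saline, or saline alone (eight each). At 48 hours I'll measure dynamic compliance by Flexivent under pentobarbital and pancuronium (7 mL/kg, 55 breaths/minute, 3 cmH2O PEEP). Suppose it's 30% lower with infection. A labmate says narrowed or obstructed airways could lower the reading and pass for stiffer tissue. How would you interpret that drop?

The obvious reading is that infection has made the lungs harder to inflate. By 48 hours, Pseudomonas pneumonia brings oedema, alveolar exudate and impaired surfactant, which can readily lower compliance by 30%.

Could the airways produce that instead? The Flexivent fits pressure to separate flow and volume terms, so simple narrowing mostly appears as resistance. It leaks into compliance when regions close off or fill too slowly to keep up. At 55 breaths a minute, a cycle lasts about a second, while a rat's respiratory time constant is roughly a twentieth of that. You'd need severe obstruction, equivalent to shutting off roughly a third of otherwise normal lung. Some plugging is likely, but mainly in regions that are already inflamed and flooded. Both groups also share the saline, paralysis and PEEP.

So I'd interpret the drop as a real loss of compliance from pneumonia, reflecting less aerated lung and higher surface tension. Airway narrowing is unlikely to account for much of it.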